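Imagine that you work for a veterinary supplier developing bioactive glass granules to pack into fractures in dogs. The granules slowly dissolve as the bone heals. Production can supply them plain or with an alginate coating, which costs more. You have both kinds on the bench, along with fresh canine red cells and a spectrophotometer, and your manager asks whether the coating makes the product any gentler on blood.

Most people would incubate for an hour, see two colorless supernatants, and declare the coating useless. But the glass has barely begun reacting. It keeps exchanging ions with the liquid, and substantial lysis, along with any benefit from the coating, may appear only later.

So prepare two sets of triplicates at identical loading, hold them at 37 °C, and stop one at 1 hour and the other at 24. Dog cells deteriorate overnight even without glass, so each set gets its own saline control, water-lysed control and granule-only blanks. Spin out the cells, then spin again for debris. Subtract the 700 nm absorbance from the 541 nm absorbance and take off the blank. Percent lysis is 100 × (sample − saline)/(water − saline), all from the same set.

Show your manager both results, and judge the coating on the later one. The evidence for this delay is thin and comes from a different material, so your own tubes must tell you whether this glass shows it. Remember, too, that a sealed tube is probably harsher than a living fracture.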